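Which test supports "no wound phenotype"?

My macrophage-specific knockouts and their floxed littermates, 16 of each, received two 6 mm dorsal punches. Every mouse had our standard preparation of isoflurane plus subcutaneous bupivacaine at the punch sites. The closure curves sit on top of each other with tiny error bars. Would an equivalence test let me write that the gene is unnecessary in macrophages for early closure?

**Best answer**

People usually compare the curves and ignore any drug both groups received, but that assumes it affects both equally. Bupivacaine at the wound can hold controls back for days, until they resemble poorly healing mutants. Closure dates may look normal, and an equivalence test could pass despite a real gene effect.

For now, write: "No difference was detected under local bupivacaine, which may mask one. The gene's role remains unresolved."

To go further, run four concurrent arms, randomly assigning each genotype to saline or bupivacaine. Ask your vet for alternative analgesia that all four can share.

Convert areas to fractions of baseline, f, and average the two wounds within each mouse. Early area under the curve is f(0)/2 + f(1) + f(2) + f(3) + f(4) + f(5)/2. Fit `AUC ~ genotype * injection` and report the interaction's confidence interval. Look for controls slowing under the drug while the genotype gap contracts.

Reports on this effect are inconsistent, so let your saline arms show whether it applies to your mice.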